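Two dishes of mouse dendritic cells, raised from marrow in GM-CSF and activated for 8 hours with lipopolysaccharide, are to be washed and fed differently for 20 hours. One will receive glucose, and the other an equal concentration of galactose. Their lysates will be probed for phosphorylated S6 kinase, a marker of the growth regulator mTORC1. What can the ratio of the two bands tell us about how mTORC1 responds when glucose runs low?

The second dish still contains a sugar. Its band therefore reflects two changes, glucose removed and galactose added, and the ratio measures shortage only if the addition makes no difference. In these activated cells it does. Lowering glucose engages the energy sensor AMPK and silences mTORC1, but exchanging it for galactose does neither. A ratio near one thus hides a real response.

It follows that glucose must vary alone. Step it down from 10 mM to zero in medium with dialysed serum and no substitute sugar, confirm survival, and judge each band against cells whose mTORC1 is blocked with 20 nM rapamycin.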